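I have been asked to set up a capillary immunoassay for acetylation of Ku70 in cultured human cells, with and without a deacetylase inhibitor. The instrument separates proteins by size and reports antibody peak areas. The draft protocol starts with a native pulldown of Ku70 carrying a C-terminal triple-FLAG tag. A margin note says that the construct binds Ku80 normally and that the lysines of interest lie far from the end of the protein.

The FLAG sits on Ku70 itself, and neither reassurance in the margin clears it. A subunit can assemble properly yet be poorly acetylated, and a terminus can be needed for modification at distant sites. If the tag interferes inside the cell, precise peak areas will only measure the artifact precisely.

Ku80 is a stable partner, so I will move the tag there and collect endogenous Ku70 with it, using washes that preserve the dimer. I need to see that bait and target actually resolve in the capillary, and a Ku70 antibody will locate the right peak. From parallel aliquots, I will divide the acetyl-lysine area at that position by the total Ku70 area for each treatment. A second acetyl-lysine antibody will help cover sites that the first misses.

My grounds are narrow, since this behavior is known to me only from yeast Shs1, and tagged Ku80 may not be neutral either. Comparing normalized signals from both baits, ideally alongside a pulldown with an antibody against native Ku70, will show whether it matters here.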